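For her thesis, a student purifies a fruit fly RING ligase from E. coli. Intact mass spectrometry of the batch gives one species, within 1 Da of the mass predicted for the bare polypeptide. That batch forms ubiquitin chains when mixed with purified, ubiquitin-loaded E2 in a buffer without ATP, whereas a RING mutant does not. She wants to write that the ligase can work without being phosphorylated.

**Question 1. What could a hasty conclusion get wrong in this kind of experiment?**

It could equate adding no kinase with having no phosphate. Bacterial Ser/Thr kinases can apparently modify a recombinant ligase enough to activate it, although the evidence is sparse. When the starting state is unknown, one should compare the protein as purified, after phosphatase, and after rephosphorylation.

**Question 2. Does that concern apply to her preparation?**

It does not. A phosphate would add about 80 Da, and the batch she assayed matches the bare polypeptide. The reaction also contains no ATP with which to phosphorylate it. Phosphatase treatment would add handling without giving her a better baseline, so her straightforward reading is right.

**Question 3. How should she finish the work?**

She should replicate the assay with equal amounts of wild-type and mutant ligase, include a reaction without ligase, and present the spectrum beside the blot. She can then state that phosphorylation is not required for chain formation under these conditions. Whether a kinase enhances activity, or regulates the ligase in flies, is a separate question.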